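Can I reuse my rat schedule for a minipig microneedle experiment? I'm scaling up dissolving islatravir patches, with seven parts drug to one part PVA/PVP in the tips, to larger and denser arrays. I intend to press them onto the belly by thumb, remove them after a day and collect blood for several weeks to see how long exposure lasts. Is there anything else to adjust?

Double the wear to 48 hours, and keep the patches covered throughout. Tips so rich in poorly soluble drug can take two days or longer to dissolve in live minipig skin, although the formulation delivers within a day in rats and excised piglet skin. On your schedule, most of the dose would leave with the patch and less than 1% would be absorbed. Two days lets most tips dissolve and raises absorption to roughly 5–60%, varying by animal. Book removal for the end of the second day, and judge uptake from plasma against intravenous data.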